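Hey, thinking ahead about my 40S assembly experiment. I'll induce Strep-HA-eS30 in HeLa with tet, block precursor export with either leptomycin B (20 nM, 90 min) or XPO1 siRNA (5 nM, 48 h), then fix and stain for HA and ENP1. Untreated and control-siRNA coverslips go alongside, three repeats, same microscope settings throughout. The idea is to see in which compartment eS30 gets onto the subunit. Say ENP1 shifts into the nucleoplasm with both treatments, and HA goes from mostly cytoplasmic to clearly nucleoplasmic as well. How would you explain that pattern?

Let's draw the nucleolus, nucleoplasm and cytoplasm, with XPO1 carrying pre-40S particles across the last boundary. ENP1 rides on those particles, so its shift tells us that they are backing up in the nucleoplasm. If eS30 joined only after export, we would expect HA to stay cytoplasmic. If it joins beforehand, new HA-eS30 should be held back along with ENP1, which is what we see.

Now, XPO1 has many cargoes, so could we be trapping free eS30? Using both drug and siRNA doesn't answer that, because they hit the same exporter. For this to work, we would need a sizeable, stable pool of unassembled eS30 that normally relies on XPO1 to leave the nucleus. But eS30 is a small, very basic RNA-binding protein with no obvious leucine-rich export signal, and the tag isn't expected to supply one. Unassembled ribosomal proteins also tend to be degraded quickly or to collect in nucleoli. A mostly cytoplasmic signal that moves to the nucleoplasm together with ENP1 fits stalled particles much better.

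We might also worry that 48 hours of knockdown disturbs the cell enough to mislocalise proteins indirectly. It could, but getting the same pattern after only 90 minutes of leptomycin makes that a poor explanation. Mature subunits already in the cytoplasm will stay there, so we should expect some cytoplasmic HA to remain, especially with the short treatment.

So our best explanation is that tagged eS30 joins pre-40S particles in the nucleus, before XPO1-dependent export, and accumulates with them when export stops. We can't distinguish nucleolar from nucleoplasmic loading, because the place where particles pile up needn't be where the protein joined. If we want direct evidence of binding, a Strep pull-down after leptomycin should bring down ENP1 and 18S-E pre-rRNA.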